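To find out whether a plant enzyme resists herbicides, researchers can make yeast depend on it and see whether the yeast survives treatment. But acidic medium makes some herbicides more effective and others less, probably in part by altering uptake. On one standard medium, a perfectly good herbicide can seem powerless.

Genome researchers face something similar when tagging accessible DNA with an enzyme. The temperature that suits fresh nuclei shortchanges chemically fixed ones, which give clearer signals at gene starts when hotter, possibly because fixation protects them. In each case, equal treatment leaves some contestants further from their best than others.

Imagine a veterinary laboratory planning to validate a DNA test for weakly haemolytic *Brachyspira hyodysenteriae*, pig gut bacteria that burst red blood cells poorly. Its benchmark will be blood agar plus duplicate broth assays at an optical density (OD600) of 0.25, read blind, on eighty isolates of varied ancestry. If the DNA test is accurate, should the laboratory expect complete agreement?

The benchmark asks eighty different isolates to perform at the same culture density, much as the herbicides share a medium and the nuclei a temperature. A strong isolate that is quiet at that density would be labelled weak, and the DNA test would be blamed for correctly disagreeing.

Agreement may therefore fall short. Some isolates of this species are weak both on agar and at 0.25, yet fully haemolytic at about 0.55, although neither the reason nor the frequency is known. The laboratory should retest every apparently weak isolate at the higher density beside matched strong and weak controls, beginning with those unrelated to the other weak isolates. Only those clearly below the strong reference at both densities belong in the benchmark's weak group.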